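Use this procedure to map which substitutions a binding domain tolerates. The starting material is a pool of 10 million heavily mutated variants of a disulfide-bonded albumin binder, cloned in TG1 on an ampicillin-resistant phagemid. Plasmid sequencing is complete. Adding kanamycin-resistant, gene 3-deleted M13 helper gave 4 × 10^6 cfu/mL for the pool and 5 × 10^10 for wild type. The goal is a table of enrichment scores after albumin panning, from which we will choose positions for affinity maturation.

Remake the phage before scoring anything. With production four logs below wild type, a variant could disappear during packaging and be misread as a nonbinder. Superinfected F-positive cultures can fail this way, perhaps because harmful variants spread between cells through pili. This explanation is unconfirmed, and its generality is unknown.

1. Superinfect small wild-type, library and mixed cultures. A mixed yield far below the wild-type share shows that library cells suppress their neighbors.
2. Purify plasmids from the TG1 pool grown without helper, so that you start from DNA untouched by the poor packaging.
3. Establish helper DNA in DH5alpha under kanamycin selection and make the cells electrocompetent. This is the decisive change. F-negative cells admit neither released phagemids nor helper phage, so the helper must be resident.
4. Electroporate the pool into them, obtaining at least 30 million transformants. Retention is 1 − exp(−T/N) for T transformants and N equally common variants, or about 95% here.
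5. Allow recovery, then culture overnight in a non-baffled flask with ampicillin at 50 µg/mL and kanamycin at 70 µg/mL to maintain both plasmids. Use 32°C to favor yield.
6. Titer the cleared supernatant on TG1, which can be infected. Look for 10^10 to 10^11 ampicillin-resistant cfu/mL, with kanamycin-resistant helper particles below a thousandth of that.
7. Sequence the packaged pool and compare it with the plasmids. Mark missing variants as unmeasured, because they never encountered albumin.
8. Pan 1 mL of buffered, blocked supernatant. Titer × volume / N gives 1,000 to 10,000 copies per variant, making PEG and its possible aggregates unnecessary.
9. Recover the output in TG1 and purify its plasmids. Start any further round at step 4 to keep production F-negative.
10. Score enrichment as output frequency divided by packaged input frequency. Confirm important positions individually, because poor folding or display also lowers scores.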